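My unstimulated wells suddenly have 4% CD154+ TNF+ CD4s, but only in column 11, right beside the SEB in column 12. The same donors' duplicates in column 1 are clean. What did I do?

You most likely carried a little SEB from column 12 into column 11. It is potent enough that a tiny splash or a reused tip will do this, and the clean duplicates in column 1 clear your donors and medium.

The other possibility is that stimulated cells moved across later, during washing and plate flicking, or through sampler carryover if an SEB well was read just before each affected well. Check the acquisition order first, then compare frequencies. If the SEB wells are around 15%, reaching 4% would need about a quarter of the cells to have come from next door, far beyond ordinary carryover. If any sample remains, rerun it after a wash, since a clean result points to the cytometer.

For this run, exclude column 11, record why, and use column 1 for background subtraction. Be wary of any peptide wells that also bordered SEB.

Next time, leave an empty column beside the SEB, add it last with fresh filter tips, and acquire those wells last. Keep washes to about 200 µl and peel any seals back slowly after a brief spin. If it recurs, give SEB its own plate.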